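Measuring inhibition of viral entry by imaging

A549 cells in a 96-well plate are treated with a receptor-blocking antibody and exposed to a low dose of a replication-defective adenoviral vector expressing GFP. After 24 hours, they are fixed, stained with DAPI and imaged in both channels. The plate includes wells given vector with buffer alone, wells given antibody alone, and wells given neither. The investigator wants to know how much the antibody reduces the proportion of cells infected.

Most people would begin by counting green cells and dividing by the number of nuclei. That calculation is sound provided infected cells are still fluorescent when the plate is fixed.

The condition can fail with a virus that fuses and kills its host cells. Dying syncytia lose GFP, yet some stay attached, and their nuclei are then scored as uninfected. Such experiments need syncytia to be identified from clustered DAPI-stained nuclei and reported beside GFP area and cell number.

Here, however, the vector is replication-defective. At a low dose in A549 cells, it delivers its reporter without a lytic cycle, and it does not fuse cells. There is no source of dark syncytia, so the ordinary count is appropriate.

1. Segment the nuclei in the DAPI channel, using the same settings and imaged area for every well.
2. Measure background-corrected GFP intensity in each nucleus and a narrow ring around it.
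3. Set a threshold that almost no cells exceed in the wells without vector, and apply it across the plate.
4. Divide positive cells by total nuclei in each well.
5. Calculate percent inhibition as 100 × (B − A) / (B − U). Here A is the positive fraction with antibody and vector, B is the mean with buffer and vector, and U is the mean of untreated wells without vector on the same plate.
6. Compare nuclear counts among conditions, including antibody alone, to check for toxicity or detachment.
7. Inspect several images with the outlines overlaid, then report the mean and spread across replicate wells.

A lower green fraction with an unchanged cell count supports the conclusion that the antibody blocks infection by the vector. Searching for nuclear clusters would add nothing to this score and could mislabel crowded, healthy cells as infected.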